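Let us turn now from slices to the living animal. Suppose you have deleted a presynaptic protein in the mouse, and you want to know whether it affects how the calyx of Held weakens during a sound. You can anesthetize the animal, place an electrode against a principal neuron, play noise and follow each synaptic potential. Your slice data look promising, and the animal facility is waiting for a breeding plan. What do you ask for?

Ask for pure C57BL/6J, and record from young adults. Hybrids with 129S2 tempt us because they keep their hearing longer, but their neurons fire about twice as fast in silence. That probably leaves the synapses tonically depressed, so sound adds very little and your mutation has little to change. Then carry the same thinking into the analysis. Measure every cell's spontaneous rate, and compare genotypes separately below 20 Hz, where controls should lose roughly 40% of their strength. The strain evidence is limited, so verify this in your first controls.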